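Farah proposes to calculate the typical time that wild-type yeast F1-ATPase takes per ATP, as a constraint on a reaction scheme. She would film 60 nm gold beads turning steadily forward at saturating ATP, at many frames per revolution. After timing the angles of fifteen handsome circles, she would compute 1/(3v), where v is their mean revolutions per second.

The formula is sound, but v should come from power spectra. In this system, hand-picked circles timed by angle give a maximum speed about 20% lower, making her time per ATP about 25% longer. She should track all single beads, including blobs, whose turns angle tracking would miss. From each two-sided spectrum of x + iy, she should subtract reverse from forward power, accept clearly directional beads using a no-ATP control, and fit a Gaussian to the difference. The mean of those centers is the v to use.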